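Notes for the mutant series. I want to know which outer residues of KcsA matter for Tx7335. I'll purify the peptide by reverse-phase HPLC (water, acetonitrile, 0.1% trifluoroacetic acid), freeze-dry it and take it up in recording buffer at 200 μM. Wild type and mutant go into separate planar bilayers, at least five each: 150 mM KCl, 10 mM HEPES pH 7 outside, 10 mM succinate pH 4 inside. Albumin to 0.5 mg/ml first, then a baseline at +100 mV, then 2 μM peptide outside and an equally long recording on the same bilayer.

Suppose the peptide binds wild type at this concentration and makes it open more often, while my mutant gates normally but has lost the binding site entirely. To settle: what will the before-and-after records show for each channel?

Let's start with what the baseline looks like. With pH 4 inside and pH 7 outside, we record from channels whose cytoplasmic proton sensor faces the acid, so their outer mouths face the chamber receiving peptide. KcsA activates under these conditions but spends most of its time inactivated at the selectivity filter. We therefore expect sparse bursts of openings separated by long silences, in both wild type and a normally gating mutant.

Now, could something carried over from the HPLC change gating and pass for peptide action? Freeze-drying removes acetonitrile and free trifluoroacetic acid, but leaves trifluoroacetate as a counterion. If we allow roughly ten per peptide, we have 2 mM in the stock and 20 μM after the hundredfold dilution. Even if all of that arrived as acid, 10 mM HEPES would hold the shift to about a hundredth of a pH unit, on the side away from the proton sensor. We would need something approaching millimolar in the chamber to worry about either acidification or the anion itself, so this doesn't hold up.

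Could we mistake a change in the bilayer for activation? Another channel might insert, or activity might drift. But inactivation settles within seconds, albumin is already present during the baseline, and the addition changes the volume by only 1%. An occasional insertion could spoil one record, but would hardly give a consistent rise confined to wild type.

So we should see wild type go from sparse activity to clearly more frequent openings after 2 μM peptide, with shorter silences, more overlapping openings if several channels are present, and probably the same single-channel current. The mutant should look the same before and after, apart from ordinary fluctuation. Taking NPo (channel number times open probability) after addition over NPo before for each bilayer, we expect a ratio above one for wild type and about one for the mutant.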